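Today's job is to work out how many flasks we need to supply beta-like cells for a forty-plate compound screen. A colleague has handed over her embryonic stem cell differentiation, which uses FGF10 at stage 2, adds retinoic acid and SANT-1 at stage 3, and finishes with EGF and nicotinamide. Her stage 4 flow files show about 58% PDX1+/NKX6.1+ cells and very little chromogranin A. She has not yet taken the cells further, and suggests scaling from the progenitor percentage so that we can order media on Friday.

None of her media for stages 2–4 contains a BMP inhibitor. Under those conditions, cells can carry both pancreatic markers while also running an intestinal program, and such cultures may make almost no beta-like cells. Multiplying by 58% could leave most of our plates empty. Low chromogranin A does not make the estimate safer, because it is no evidence that the cells will respond to induction.

Before I give a flask count, I need to do the following.

1. I will co-stain end-of-stage-4 cells for CDX2, NKX6.1 and PDX1, setting negative gates on definitive endoderm.
2. On a plot of CDX2 against NKX6.1, I will see where the intestinal marker sits, then divide the triple-positive count by the whole PDX1+/NKX6.1+ count. A culture-wide CDX2 percentage cannot substitute, as good cultures may have CDX2 outside the NKX6.1+ population.
3. I will look for plentiful progenitors that mostly lack CDX2. No pass mark has been established, so ours must come from this line's endocrine results.
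4. Should the overlap be large, I will add Noggin at 50 ng/mL for all of stages 2–4 and require both reduced CDX2 and preserved double-positivity. Support for this covers few lines, and stage 2 exposure can depress progenitor numbers, so I will check both in ours.
5. I will induce her version and each promising variant side by side under identical conditions, checking NEUROD1 and NKX2.2 after roughly three days and C-peptide/NKX6.1 at the end.

Someone will ask whether 100 nM LDN193189 in stage 2 alone would save money. It can give the same attractive stage 4 profile as sustained Noggin, but I should expect endocrine output no better than with no inhibitor. Whether the molecule or the timing explains this is unknown. That is why step 5 stays even if CDX2 looks excellent.

The order will be based on cells required divided by measured C-peptide+/NKX6.1+ cells per flask, plus a margin for losses. On Friday I will order only enough for the pilot.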